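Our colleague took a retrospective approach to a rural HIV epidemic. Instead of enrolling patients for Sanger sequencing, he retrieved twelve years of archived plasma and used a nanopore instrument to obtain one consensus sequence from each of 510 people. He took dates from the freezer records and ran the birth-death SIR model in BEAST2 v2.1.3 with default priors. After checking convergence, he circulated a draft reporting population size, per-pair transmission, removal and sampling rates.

Changing the instrument and sample source leaves the inference unchanged. These settings tend to give a population size, N, roughly fivefold high and a transmission rate, β, roughly tenfold low, and convergence cannot reveal that.

He should retain the removal and sampling rates, which are BEAST2's strength, and refit N and β using approximate Bayesian computation with a tree-shape kernel.

This requires a rooted, time-scaled maximum-likelihood tree and ten simulated trees per proposal, each pruned to 510 tips. Every tree is ladderized and rescaled by its mean branch length. Kernel scores, with λ = 0.35 and σ = 2, are normalized as K(A,B)/√[K(A,A)K(B,B)] and averaged into k. Given uniform priors and symmetric proposals, the acceptance probability is min(1, exp[2(k_new − k_old)/τ]), with τ = 0.01 + 0.01·exp(−0.0025t) at each step t of about 10,000.

Similar βN products, with BEAST2 giving larger N and smaller β, would fit the bias. The evidence is modest and not every lab finds it, so he should benchmark both pipelines on simulated alignments mimicking his archive.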